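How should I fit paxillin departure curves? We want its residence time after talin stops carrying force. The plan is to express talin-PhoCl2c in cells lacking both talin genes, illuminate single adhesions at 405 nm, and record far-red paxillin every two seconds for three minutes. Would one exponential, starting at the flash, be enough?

Native talin taking over the load would be most people's concern, but your cells have none. The weak point is time zero. Starting the clock at a stimulus folds any delay in the tool into the rate you attribute to biology. If talin remains connected, your fit will describe ordinary turnover or light damage, and could make paxillin seem to linger long after unloading.

That is a real prospect, because being under tension doesn't guarantee fast PhoCl2c release. Like PhoCl, it fails to collapse cells when placed in talin, even with prolonged exposure near 1,000 mW/cm². This remains unexplained.

Rebuild with AsLOV2-Zdk2 bridging a split after residue 447. It holds such loads for minutes when unlit, yet lets go under 458 nm pulses roughly 300 times weaker. Choose V416L, whose slow rebinding limits reconnection between pulses, and label head and rod with mCherry and YPet. Start each fit when the rod begins to leave the head, and only then judge whether one exponential suffices.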